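This method is for choosing which haloacid dehalogenase homologs to test for fluoroacetate defluorination. Ranking by halide-pocket compactness risks discarding active enzymes: in microsecond simulations in water, pocket size does not distinguish defluorinators from nondefluorinators. The two groups do not form separate clades either.

Even a matching active site is insufficient. In at least one pair of gut bacterial homologs, residues elsewhere help determine defluorination. Giving the inactive enzyme its partner's active site yields only dechlorination, while also swapping in the last 41 residues adds weak defluorination. The tail might act through its flexibility near the active-site entrance, or it might simply improve folding or overall turnover.

Before committing to a ranking, compare a full-length sequence classifier with nearest-homolog ranking on already assayed enzymes, holding out whole sequence clusters and keeping mutants with their parents. Then assay about a dozen diverse high and low scorers alongside positive and negative controls. If the classifier beats the baseline and enriches for hits, try it first.

One way to build it is to train a 1,000-tree random forest on aligned sequences, including the termini, of confirmed positives and negatives. Use stratified 80/20 splits and tune by 10-fold cross-validation repeated three times, but judge it on the held-out clusters. As provisional cutoffs, favor diverse candidates with probabilities above about 0.8 and test only a few at or below 0.5.

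Screen with zirconium and xylenol orange. Phosphate above 100 µM interferes, so wash expressing cells twice with 2 mL of 20 mM HEPES at pH 8. Resuspend in 1 mL and incubate with 1 mM fluoroacetate for 24 hours at 37 °C. Mix 200 µL of supernatant with 40 µL of fresh reagent containing 7.8 M HCl, 400 µM xylenol orange and 250 µM zirconium. Read within 15 minutes against standards in negative-control supernatant. An A480/A540 ratio above 1.8 indicates over 100 µM fluoride, and below 1.2 indicates under 10 µM. Measure chloride release from 30 mM chloroacetate in parallel to distinguish inactive proteins from working dehalogenases with no detectable defluorination. Confirm hits with purified protein and ion chromatography.

Fluoroacetate activity does not imply cleavage of more heavily fluorinated acids such as trifluoroacetate, so assay your target compound directly. Repeat the check before relying on a classifier for other substrates or enzyme families, or on substrate-bound simulations. Keep a pocket cutoff only if it enriches for hits without rejecting known defluorinators.

By default, use whichever ranking passes the check, and select for sequence diversity when labels are scarce or nothing predicts well.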